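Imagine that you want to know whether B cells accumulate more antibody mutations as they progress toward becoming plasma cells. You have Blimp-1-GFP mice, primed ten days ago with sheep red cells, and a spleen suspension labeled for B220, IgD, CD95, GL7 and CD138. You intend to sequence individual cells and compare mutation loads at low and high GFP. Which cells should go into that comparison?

Most of you would reach for the germinal center gate. But GL7 seems to disappear as Blimp-1 builds up, so you would be throwing away advanced cells, the very ones you are asking about. Suppose you just forget GL7. Now your dim group fills with largely germline cells, its average drops, and you may conclude that mutation increases with differentiation when you have merely mixed populations.

So use both signals. Within the B220-positive, IgD-low, CD95-positive population, your dim group must be GL7-positive. Your bright group includes both GL7-positive cells and those with little or none. Keep ordinary B220-intermediate, CD138-positive plasma cells out, as most are still unmutated at day ten.

Then take in-frame sequences without premature stops and assess bases with quality scores of 30 or more. Divide germline mismatches by bases assessed and multiply by 100. Expect all three retained fractions to look broadly like other germinal center cells. This picture rests on little data, and nobody should mistake mutation for lineage tracing, so sequence some discarded cells as well.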